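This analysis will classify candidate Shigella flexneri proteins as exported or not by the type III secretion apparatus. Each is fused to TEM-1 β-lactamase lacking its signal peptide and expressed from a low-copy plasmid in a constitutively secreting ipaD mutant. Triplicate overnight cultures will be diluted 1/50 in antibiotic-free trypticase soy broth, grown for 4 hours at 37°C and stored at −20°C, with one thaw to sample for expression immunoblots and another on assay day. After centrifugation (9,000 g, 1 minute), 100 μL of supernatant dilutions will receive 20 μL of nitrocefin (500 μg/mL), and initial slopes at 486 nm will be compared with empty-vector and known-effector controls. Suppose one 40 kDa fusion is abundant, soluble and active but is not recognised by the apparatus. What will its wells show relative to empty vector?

Without a signal peptide or recognition by the apparatus, the fusion should remain cytoplasmic, so its wells will match empty vector only if the cells stay intact until removed. Lysis during four hours of growth is usually slight. Here, however, whole cultures are frozen at −20°C without cryoprotectant and thawed twice before centrifugation. Ice formation and concentrated solutes damage the Shigella envelope, releasing soluble protein that centrifugation cannot remove.

Little leakage is needed, because TEM-1 turns over nitrocefin hundreds of times per second. As a rough estimate, 10⁹ cells per mL with 10,000 copies each contain 17 nM enzyme. Releasing just 1% would hydrolyse several micromolar nitrocefin per minute in undiluted supernatant, an obvious signal with about 160 μM supplied. Two freeze-thaw cycles could readily release more. Empty-vector cells also break, but have no fusion to release, so they cannot correct for this.

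The wells will therefore turn red with slopes clearly above empty vector, and the fusion could be wrongly classified as exported. Fresh cultures should be centrifuged and their supernatants filtered before freezing, with pellets kept for immunoblots. A cytoplasmic TEM-1 fusion would measure residual leakage, and testing candidates in a secretion-deficient strain such as an mxiD mutant would establish dependence on the apparatus.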